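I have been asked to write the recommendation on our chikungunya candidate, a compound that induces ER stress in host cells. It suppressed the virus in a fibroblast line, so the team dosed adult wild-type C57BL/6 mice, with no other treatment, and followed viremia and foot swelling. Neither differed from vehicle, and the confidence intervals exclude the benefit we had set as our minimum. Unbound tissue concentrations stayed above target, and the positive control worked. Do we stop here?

My first question is whether these animals could have responded. A drug acting on the host may need interferon signaling, even when its stated mechanism is something like ER stress. In mice lacking interferon receptors, such as AG129, a useful compound can then look inert. Had we used such a strain, I would hold the decision and compare drug with vehicle in primary macrophages from that strain and from wild-type mice.

But these were wild-type adults, and they received no blocking antibody or immunosuppressant. Their interferon receptors were available to the drug. A comparison with knockout cells would have nothing to explain, so I will not request one.

That leaves the ordinary checks. The compound reached the tissue at the intended level, the positive control shows that the experiment could detect protection, and the estimates are tight enough to rule out the effect we wanted. Activity in a cell line does not outweigh that.

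I will recommend stopping this candidate for chikungunya, and attach the exposure data and the confidence intervals for both endpoints.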